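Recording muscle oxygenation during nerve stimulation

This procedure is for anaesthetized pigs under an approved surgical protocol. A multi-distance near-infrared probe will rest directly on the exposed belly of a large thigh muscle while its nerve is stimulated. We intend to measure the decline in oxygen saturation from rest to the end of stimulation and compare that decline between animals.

1. Note what the probe touches, because this decides whether overlying tissue belongs in the analysis. Through the skin of lean human cyclists, rectus femoris saturation declines less in those with thicker fat, even though short and long separations agree. Comparisons of that kind need a thickness measurement. Here the probe lies on the muscle itself, so there is no subcutaneous fat in the light path to account for.

2. Seat the probe flat in the middle of the belly, with light pressure. This keeps the sampled volume within muscle without squeezing out blood.

3. Shield the site from the theatre lamps, since stray light can disturb the detectors.

4. Record a stable resting value, then apply the same stimulation in every pig so that the responses are comparable. Watch that contact holds during contractions.

5. Subtract the saturation at the end of stimulation from the resting value. Compare these declines between animals in the ordinary way, with no skinfold measurement or adjustment for fat.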